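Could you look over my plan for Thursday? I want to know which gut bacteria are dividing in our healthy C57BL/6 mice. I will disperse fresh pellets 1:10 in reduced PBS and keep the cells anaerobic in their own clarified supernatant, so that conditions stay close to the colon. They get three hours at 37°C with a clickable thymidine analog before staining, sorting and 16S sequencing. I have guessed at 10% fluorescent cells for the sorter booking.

Change the medium first. Diluted fecal supernatant alone gives essentially no labeling, probably because it cannot support replication, so your 10% is unlikely. Mix it 1:1 with reduced BHI broth containing hemin, which labels about as well as pure broth, and incubate anaerobically with 20 µM EdU for three hours. Support for this ratio is limited to healthy mice in one laboratory, so include a pure-broth tube. Measure the positive fraction, subtracting a clicked no-EdU control, before booking. Report the result as replication potential in this medium, since it does not measure replication in the gut.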